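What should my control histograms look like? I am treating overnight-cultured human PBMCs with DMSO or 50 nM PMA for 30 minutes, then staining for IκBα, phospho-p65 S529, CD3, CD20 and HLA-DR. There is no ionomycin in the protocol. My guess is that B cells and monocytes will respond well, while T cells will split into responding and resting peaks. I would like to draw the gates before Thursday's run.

Expect essentially all the T cells to respond, along with the B cells. Ionomycin is normally needed for full cytokine production, but PMA alone activates protein kinase C, which is enough to trigger early NF-κB signaling. Both lymphocyte populations should move toward lower IκBα and higher phospho-p65. Monocytes are the cells that show no robust response under these conditions, so give them a separate LPS control.

Overlay each lineage on its own DMSO histogram before drawing gates. An entire peak can move and still overlap vehicle, so a cutoff can misclassify responders as resting.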